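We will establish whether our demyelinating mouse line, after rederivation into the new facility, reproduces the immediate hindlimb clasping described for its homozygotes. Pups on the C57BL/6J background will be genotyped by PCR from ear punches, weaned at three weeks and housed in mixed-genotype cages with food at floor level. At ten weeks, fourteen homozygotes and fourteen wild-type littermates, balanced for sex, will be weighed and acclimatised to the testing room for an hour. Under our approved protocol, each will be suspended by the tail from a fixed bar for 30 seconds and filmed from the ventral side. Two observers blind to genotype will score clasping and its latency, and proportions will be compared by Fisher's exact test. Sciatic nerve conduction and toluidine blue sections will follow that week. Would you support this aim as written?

Hanging a mouse from a fixed bar also gives it the chance to climb its own tail, and C57BL/6J mice are prone to doing so. Healthy littermates might climb more than weakened homozygotes, leaving unequal time for observation. That would be serious in a test of immobility lasting several minutes. Here, however, you are looking for immediate clasping within a 30-second trial, so the informative posture should appear before climbing takes up much time. Ventral filming should also let observers distinguish sustained retraction of the hindlimbs from reaching or grasping during a climb.

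Suspension is stressful, and normal mice can briefly draw their legs inward while struggling. An hour of acclimatisation, recorded latency and littermates handled identically make that unlikely to pass for the described phenotype. Ear punching leaves the feet and tail intact, so genotyping should not affect the posture. Food at floor level reduces the chance that affected animals are weak simply from underfeeding, and their weights will help reveal any remaining problem. Mixed-genotype housing spreads cage effects across both groups.

Rederivation could shift onset or severity through changes in microbiota or husbandry, but that is part of what you are asking. Fourteen animals per group is ample for a strong phenotype, since even ten clasping homozygotes against one wild type would be clearly significant by Fisher's exact test. Clasping is not specific to demyelination, but nerve conduction and toluidine blue sections address the underlying lesion. Because these follow the behavioural test, anaesthesia and electrode placement cannot affect the scores, and such brief suspension is very unlikely to alter myelin.

I would support this aim and go ahead as planned. I am fairly confident that the risk of climbing or handling obscuring the result is small, because the expected response is immediate and the test is short.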